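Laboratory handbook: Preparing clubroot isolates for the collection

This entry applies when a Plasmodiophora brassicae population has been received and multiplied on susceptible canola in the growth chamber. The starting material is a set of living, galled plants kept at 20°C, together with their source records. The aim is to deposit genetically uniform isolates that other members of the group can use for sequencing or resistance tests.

A hasty extract of a whole gall would enter a mixture under one name, while single-spore inoculations mostly yield nothing. One host cell's spores usually give both reliable infection and near purity.

1. Collect undecayed galls at about five weeks, when spores are mature. Retain parental tissue for comparison.
2. To free the cells, gently shake chopped tissue in protoplast buffer with 1% cellulase and 0.5% pectolyase (90 minutes, dark, room temperature).
3. Select intact, spore-filled cells microscopically. Internal boundaries mean several cells, so reject those.
4. Wash each in successive water drops until no stray spores show, because strays can add genotypes.
5. Release its spores by gentle vortexing with small beads in 100 µL of water for about 12 minutes. Inoculate three six-day-old susceptible seedlings in one pot, and allow five weeks.
6. Sequence each isolate and its parent to about 40×, retaining mixed calls, because some isolates remain mixed. Deposit only those with mixed SNPs at about 1% or less of all called SNPs.

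Frozen galls, field-dug galls and other hosts are untested.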